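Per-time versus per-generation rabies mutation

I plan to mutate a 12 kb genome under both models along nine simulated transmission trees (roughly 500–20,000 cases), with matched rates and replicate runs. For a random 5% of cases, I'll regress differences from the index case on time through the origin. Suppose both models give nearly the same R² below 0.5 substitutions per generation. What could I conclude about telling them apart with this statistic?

Your two models share the same expected accumulation of substitutions, so any difference in R² has to come mainly from scatter. Both have Poisson mutation noise, while the per-generation model adds variation in how many transmissions fit into a given time. Relative to the Poisson variance, that addition is roughly the substitutions per generation multiplied by the squared coefficient of variation of the generation interval. If that coefficient is near one, you get about 20% extra variance at 0.2 substitutions per generation, and about 50% at 0.5. Similar fits at low rates are therefore what you would expect.

One concern is that R² for a regression through the origin is usually uncentred, so the shared upward trend pushes both values towards one. As a rough illustration, with ten expected substitutions, 20% extra variance moves R² only from about 0.91 to 0.89. That limits what you can say about other statistics, but it doesn't undermine a conclusion about this one. Just use the same definition throughout.

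Sampled cases also share ancestry, so early mutations shift many points together and make R² vary between runs. Your replicates capture that variation, and using the same trees for both models keeps the comparison fair. A real outbreak gives you only one realisation, so a small shift in mean R² would be of little use if the distributions overlap broadly.

You could conclude that this R² has little ability to distinguish per-time from per-generation mutation below about 0.5 substitutions per generation, for the outbreak sizes, generation intervals and 5% sampling you simulated. Show the overlap between runs, and treat 0.5 as an approximate boundary that depends on interval variability. The models could still be distinguishable with other data, such as known transmission pairs with unusually short or long intervals.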